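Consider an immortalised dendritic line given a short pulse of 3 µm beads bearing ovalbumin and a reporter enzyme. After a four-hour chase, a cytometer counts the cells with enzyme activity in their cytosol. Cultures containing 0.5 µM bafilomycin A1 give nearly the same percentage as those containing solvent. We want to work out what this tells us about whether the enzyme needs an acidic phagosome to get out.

1. Begin with what sets the pH. Pumps bring protons in, while leaks and chemical reactions remove them. Bafilomycin slows pumping, but any surviving activity may still lower the pH somewhat.

2. Suppose escape is fully triggered below some unknown pH. If both solvent and drug phagosomes pass that point, their escape is equal. It is also equal if pH is irrelevant. The observation fits both explanations, so it shows at most that strong acidification is unnecessary.

3. Separating them requires observing acidity itself. Follow matched pHrodo-ovalbumin beads across the four hours in untreated, solvent and drug cultures. Exclude surface beads by antibody staining on ice, and read the chilled, living cells immediately.

4. Each reading is a starting signal S plus an acid-dependent gain. Subtracting S from the drug reading D and solvent reading V isolates the gains, so the surviving fraction is R = (D − S)/(V − S). D can lie far below V while R remains positive. Fluorescence is not linear in pH, so obtaining pH requires ionophores and known buffers.

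5. Any remaining drop must be removed by a different mechanism. Ammonium chloride supplies ammonia, which binds protons inside the compartment. Use the smallest concentration that abolishes the gain, maintain it throughout, verify that the reporter tolerates it, and measure escape beside solvent and bafilomycin.

6. A positive cell can remain positive with much less cargo. Therefore, titrate the enzyme at constant total bead protein and compare single-bead cells to learn what loss is visible.

7. The conclusions now follow. Escape under both agents, with neutrality verified, makes acidification dispensable within that sensitivity. Loss under both supports a requirement. Loss under the base alone, with R positive, leaves a role for mild acidity possible but unproven, since the base also causes swelling and changes trafficking.

Evidence that the two agents disagree is narrow and inconsistent across laboratories, so let steps 3 and 5 decide for your cells.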